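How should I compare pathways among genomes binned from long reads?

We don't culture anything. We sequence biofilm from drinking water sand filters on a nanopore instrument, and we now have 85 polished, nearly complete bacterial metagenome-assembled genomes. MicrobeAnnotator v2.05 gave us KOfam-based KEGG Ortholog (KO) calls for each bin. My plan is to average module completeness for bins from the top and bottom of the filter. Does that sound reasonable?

The comparison is reasonable once you fix the calls. Whether proteins come from isolates or nanopore bins, that version of MicrobeAnnotator lets through every hit to a profile lacking a bit score threshold. The same false KOs can recur across bins, so averaging won't cancel them, and one alone can complete a short module.

Look up which profiles have no numeric threshold in your database release, and purge their KOs from every bin. To get any back, require the minimum score that the profile gives its own training sequences. If you can't do that, leave dependent modules out of the averages as unassessed.

Elsewhere, keep hits that pass their thresholds. Uncultured lineages often have real homologs that fall short, so examine each unannotated protein's raw hits. Among those reaching half the threshold with an e-value of 1e-5 or lower, count the distinct KOs. Assign one only if the count is exactly one.

Recalculate using the lowest e-value accepted hit per protein. This relaxed rule has only computational backing, so check domains and gene neighborhoods behind any important depth difference.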